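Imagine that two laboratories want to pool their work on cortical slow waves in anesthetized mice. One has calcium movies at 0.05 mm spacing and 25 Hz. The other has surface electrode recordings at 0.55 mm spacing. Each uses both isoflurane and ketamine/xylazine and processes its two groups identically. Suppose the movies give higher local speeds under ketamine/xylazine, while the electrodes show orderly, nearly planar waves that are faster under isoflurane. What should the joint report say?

Question 1. Must one laboratory be wrong?

No. In this kind of imaging, widening the spacing alone can lift isoflurane speeds above ketamine/xylazine speeds. Identical processing within a laboratory does not make its ranking valid at other spacings. The orderly electrode maps settle nothing, since coarse sampling can yield fewer, more planar waves. Nor are the movies automatically right. Coarse grids may inflate speed by averaging gradients that point different ways, or timing noise may lower it on fine grids. The cause remains open, and the reversal rests on limited data, so test it in these movies.

Question 2. How should the recordings be compared?

The essential step is to bring the movies gradually to the electrode spacing.

1. Downsample by factors of 1 through 11, reaching 0.55 mm.
2. Detrend each version, filter at 0.1–5 Hz and z-score.
3. Cluster upward Hilbert-phase crossings of −π/2 into waves, scaling the clustering parameters to the grid.
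4. From arrival times T, calculate v = 1/√((∂T/∂x)² + (∂T/∂y)²), watching for huge values from nearly simultaneous arrivals. Measure planarity as the alignment of optical-flow vectors.
5. Plot speed, planarity, wave count and interwave interval against spacing for each anesthetic, adding the electrode values at 0.55 mm.
6. Repeat detection with local minima, because the detector can shift the groups unequally.
7. If the gap varies with spacing, process simulated plane waves of known speed at 25 Hz with each group's noise. If they reproduce the drift, suspect timing noise and first try a spacing that recovers their speed. Otherwise, real fine structure is more likely.

Question 3. What follows if the techniques then agree?

They agree at 0.55 mm, at the cost of lost waves and local detail. True speed is still unknown, and any differences in dose or strain remain. The report should present the full curves, note the agreement at matched spacing, and conclude that the ranking is scale-dependent.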